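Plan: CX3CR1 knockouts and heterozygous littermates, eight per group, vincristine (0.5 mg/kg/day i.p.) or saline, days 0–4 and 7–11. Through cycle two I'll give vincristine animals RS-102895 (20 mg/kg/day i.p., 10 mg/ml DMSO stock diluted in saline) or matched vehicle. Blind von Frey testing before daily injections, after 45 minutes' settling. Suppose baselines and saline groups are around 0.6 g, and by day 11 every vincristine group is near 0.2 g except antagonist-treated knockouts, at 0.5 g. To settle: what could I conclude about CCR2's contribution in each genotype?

Let's start with the group at 0.5 g and ask whether the antagonist could simply be dulling touch or withdrawal. We have no saline-plus-antagonist group, but heterozygotes get the same drug and stay at 0.2 g. We also test about a day after the last dose, when acute sedation should have passed. Dulling would have to be large, lasting and confined to knockouts, which is unlikely.

Next, the stock gives us 2 ml/kg of DMSO daily. That's appreciable, but vehicle-treated knockouts receive it too and remain hypersensitive, so it doesn't explain the difference.

Could we be missing an effect in heterozygotes? RS-102895 is short-lived, so we could miss brief relief after each dose. That limits how we word the negative result, but the same schedule works in knockouts, so the contrast remains informative.

Provided the genotype-by-treatment interaction holds, we have pharmacological evidence that CCR2 contributes substantially to second-cycle hypersensitivity when CX3CR1 is absent, with blockade closing roughly three quarters of the threshold deficit in grams. In heterozygotes, we detect no contribution under this regimen. We can conclude that losing CX3CR1 makes the hypersensitivity more dependent on CCR2, though we haven't identified the cells responsible.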